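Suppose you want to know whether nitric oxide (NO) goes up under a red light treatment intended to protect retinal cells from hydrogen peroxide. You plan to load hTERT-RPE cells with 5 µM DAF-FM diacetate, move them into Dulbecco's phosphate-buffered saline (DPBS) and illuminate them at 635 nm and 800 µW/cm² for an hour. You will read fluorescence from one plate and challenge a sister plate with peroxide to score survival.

**1. Would a flat signal in plain DPBS show that protection comes without NO?**

No. The fuel decides how this signal responds to light. It stays flat without substrate, rises about 15% immediately with 8 mM pyruvate, and is down about 20% an hour later with 8 mM succinate. Baseline fluorescence is also severalfold lower without pyruvate. Why the fuels differ remains unsettled.

**2. How should you set up the plates?**

Add 8 mM sodium pyruvate during illumination. Since pyruvate scavenges peroxide, wash it out of every survival well before the challenge. First, pilot pyruvate, plain DPBS and any other intended fuel on one plate. Give each buffer exposed wells, foil-covered wells and cell-free wells containing free DAF-FM, and read immediately and an hour later.

**3. When can you say that NO accompanies protection?**

The raw increase must exceed the scatter among covered wells in the same buffer, and it must require cells. Your claim concerns NO itself, so confirm it with an independent assay. Then report the association only if identically illuminated cells in pyruvate also survive better.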